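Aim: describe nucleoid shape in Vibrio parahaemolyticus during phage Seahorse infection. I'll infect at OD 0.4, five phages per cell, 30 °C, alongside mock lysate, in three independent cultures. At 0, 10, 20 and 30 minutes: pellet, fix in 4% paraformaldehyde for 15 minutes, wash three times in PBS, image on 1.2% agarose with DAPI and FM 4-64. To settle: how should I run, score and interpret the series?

I'll start with how synchronous the infection will be. OD 0.4 means roughly 2 × 10⁸ cells per millilitre, and five adsorbed phages per cell would leave under 1% uninfected. With a typical adsorption constant of roughly 10⁻⁹ mL per minute, most cells would meet a phage within a few minutes. Ten-minute spacing should resolve broad stages, although slower adsorption would mix them somewhat.

Could preparation create the shapes? Four percent formaldehyde is about 1.3 M, in vast excess over the cells' reactive groups, and should arrest metabolism within roughly a minute or two. A short spin adds a similar delay, which is small beside the sampling interval. Fixation and washing can modestly alter compaction, but mock cells receive the same handling. To mislead me, processing would have to create a gross shape only in infected cells, progressively with time. That is much less likely than its preserving a real difference, though I wouldn't interpret fine texture.

The other clock is lysis. If it starts near 30 minutes, pelleting will lose burst or fragile cells, so that sample will describe the survivors. Following OD and cell recovery will show this, and it would not undermine the earlier samples.

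I would run the series as planned, keeping spins brief and identical, recording when fixative is added, and imaging promptly with constant settings. I would score roughly 100 to 200 cells per culture, condition and time, using FM 4-64 for outlines and DAPI for nucleoid number, area relative to the cell, circularity and categories such as diffuse, lobed, compact or ring-like. Comparison with time-matched mock will show which shapes accompany infection and when they become common. I would report these as population changes in fixed cells, remembering that DAPI stains both host and phage DNA.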